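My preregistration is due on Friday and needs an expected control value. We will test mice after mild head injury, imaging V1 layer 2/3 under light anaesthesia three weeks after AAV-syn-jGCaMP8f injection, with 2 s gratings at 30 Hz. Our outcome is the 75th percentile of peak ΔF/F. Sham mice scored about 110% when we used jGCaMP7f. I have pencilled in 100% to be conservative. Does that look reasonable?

Multiply your old sham value by 0.4 and register roughly 45%. Expecting 100% would make healthy mice look injured. For gratings at 30 Hz, jGCaMP8f yields about 0.4 of the jGCaMP7f peak, compared with 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, although every one is more sensitive to single spikes. Its brief peaks fall between frames and probably stack up less during firing. Evidence for the exact factor is limited, so define impairment against concurrent jGCaMP8f shams, and remeasure the conversion if you change stimulus or frame rate.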